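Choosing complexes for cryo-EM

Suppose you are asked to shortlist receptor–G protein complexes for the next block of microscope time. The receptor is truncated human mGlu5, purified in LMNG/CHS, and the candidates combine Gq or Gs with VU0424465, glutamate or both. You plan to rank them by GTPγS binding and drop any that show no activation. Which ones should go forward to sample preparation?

1. Mark any missing response as "absent in LMNG/CHS." In that detergent, this receptor activates Gs with VU0424465 alone, but loses Gs and keeps Gq once glutamate is added. In bicelles, the two ligands together do activate Gs.
2. Rerun the panel in 12% bicelles of DMPC:CHAPSO at 2.8:1, using the same receptor stock. Further detergent controls would share the environment that hides the response.
3. Build the shortlist after the lipid run, so that you don't discard a functional pairing. Keep candidates that respond in bicelles under consideration.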